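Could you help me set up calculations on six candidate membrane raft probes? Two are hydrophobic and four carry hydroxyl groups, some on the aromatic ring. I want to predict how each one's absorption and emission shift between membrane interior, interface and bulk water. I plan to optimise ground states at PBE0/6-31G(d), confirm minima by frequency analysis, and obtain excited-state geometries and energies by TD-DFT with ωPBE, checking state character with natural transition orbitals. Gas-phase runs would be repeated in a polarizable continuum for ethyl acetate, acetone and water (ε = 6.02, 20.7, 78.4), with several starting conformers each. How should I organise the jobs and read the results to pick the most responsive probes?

Your workflow captures bulk polarity, but consider how little that separates your solvents. The reaction-field factor (ε − 1)/(2ε + 1) is about 0.385, 0.465 and 0.490 for ethyl acetate, acetone and water. The continuum will therefore make water look much like acetone, while omitting the hydrogen bonds that distinguish them.

Would that change the ranking? A ring hydroxyl is part of the chromophore, and its hydrogen bonds can strengthen on excitation. As a rough estimate, they could shift a transition by 0.05–0.2 eV, matching or exceeding the continuum shift across these solvents unless there is strong charge transfer. This error will not cancel between probes, because it mainly affects the phenolic ones. Hydroxyls isolated from the conjugated system should matter much less.

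Organise the jobs by probe, conformer and solvent, running the ground-state optimisation, frequencies, vertical absorption, excited-state optimisation and vertical emission in order. Keep ω fixed across solvents and follow each state with your transition orbitals. Use equilibrium solvation for optimisations and state-specific, nonequilibrium solvation for vertical transitions.

Then repeat the four hydroxylated probes with two or three explicit waters per hydroxyl inside the continuum, sampling several arrangements and checking that additional waters change little. Acetone and ethyl acetate also accept hydrogen bonds, so include one solvent molecule per hydroxyl there. One hydrophobic probe with nearby waters makes a useful reference.

Rank the probes by population-weighted shifts in eV from ethyl acetate to acetone to water, requiring a bright emitting state and keeping the gas phase as a reference only. Continuum results should serve for the hydrophobic pair, but will probably show misleadingly small interface-to-water shifts for the phenolic probes, so rank those using explicit solvent. Treat differences below roughly 0.05 eV as ties, and measure the leaders' spectra before choosing.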